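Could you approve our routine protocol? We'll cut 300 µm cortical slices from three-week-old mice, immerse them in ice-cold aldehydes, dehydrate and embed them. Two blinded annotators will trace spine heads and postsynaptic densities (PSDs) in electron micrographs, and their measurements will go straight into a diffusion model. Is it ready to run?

You're treating processed dimensions as living ones. Soft material can contract during chemical handling, even after fixation: fixed nuclei plunged into acid lose much of their volume, though the reason is unknown. Your spine heads could likewise be undersized, making the model overstate concentrations nearly twofold.

With this preparation, heads can be much smaller than in high-pressure-frozen tissue while PSDs stay the same. The evidence across labs is mixed, so add a check before starting. High-pressure freeze some slices from the same animals, and compare the two structures separately in about 300 profiles per method. Provisionally, multiply head diameter by 1.22 and head volume by 1.81, and enter PSDs as measured.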